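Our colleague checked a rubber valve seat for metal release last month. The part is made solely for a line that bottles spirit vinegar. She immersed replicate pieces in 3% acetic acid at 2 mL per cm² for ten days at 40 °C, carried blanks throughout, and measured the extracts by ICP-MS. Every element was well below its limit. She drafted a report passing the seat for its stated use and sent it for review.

The seat touches only vinegar, an acidic, aqueous food that acetic acid represents well. An acid pass can mislead when an elastomer also meets dairy products or alcoholic drinks, because 50% ethanol may extract much more lead or nickel. Such parts need both liquids, with each element judged on its higher value. This seat has no such contact, so an ethanol run would not bear on the decision. Her choice of liquid, exposure and blanks suit the job. Sign off the report as written, for use with vinegar.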